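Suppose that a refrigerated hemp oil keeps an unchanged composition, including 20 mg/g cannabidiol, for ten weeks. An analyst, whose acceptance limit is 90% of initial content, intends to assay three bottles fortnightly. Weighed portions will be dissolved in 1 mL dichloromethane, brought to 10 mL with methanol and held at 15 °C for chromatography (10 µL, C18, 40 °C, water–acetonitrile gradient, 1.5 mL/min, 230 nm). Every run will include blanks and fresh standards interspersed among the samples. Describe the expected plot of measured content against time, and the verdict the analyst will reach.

The plot should be a horizontal line at about 20 mg/g, or 100% of initial content, with a little analytical scatter at each of the six time points from week 0 to week 10.

Could small shifts in the instrument between fortnights create a false trend? A slower flow enlarges peak areas, a smaller injection shrinks them, a wavelength offset changes the response, and column temperature moves retention times. However, content is calculated against fresh standards in the same run, and these changes affect cannabidiol equally in standards and samples. If injections were 3% low one day, both areas would fall by 3% and the calculated concentration would stay the same. A slight change in autosampler temperature is likewise shared by all the vials, and interspersing the standards tracks any drift within a run.

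To produce a false failure, an error would have to lower the samples by more than 10% relative to the standards beside them, taking the result below 18 mg/g. Ordinary instrument fluctuations will not do that. The remaining scatter from weighing, dilution and integration should be roughly 1–3%, and less for the mean of three bottles.

The flat line therefore holds. The means will lie close to 20 mg/g, comfortably above the limit, and the analyst will conclude that cannabidiol in this oil is stable for the ten weeks tested under refrigeration.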